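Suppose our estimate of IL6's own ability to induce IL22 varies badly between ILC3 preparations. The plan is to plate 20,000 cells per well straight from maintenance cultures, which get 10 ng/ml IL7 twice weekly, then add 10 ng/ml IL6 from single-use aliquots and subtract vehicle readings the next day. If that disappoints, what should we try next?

I'd examine what travels into the assay with the cells. A carried-over factor can set how strongly they answer a stimulus without raising the baseline, so quiet controls don't clear it.

You'd be carrying over IL7, in amounts that may depend on the last feed. That could exaggerate IL6's effect, and unevenly. IL7 alone induces little IL22 in one mouse lymphoma line, yet synergizes with your dose of IL6. Whether ILC3s behave likewise needs checking, and more replicates of the same subtraction won't tell you.

Wash thoroughly and divide each preparation between no IL7 and a fresh 10 ng/ml. Give both halves IL6 at 0, 1, 10 and 50 ng/ml, with 10 ng/ml IL23 as a separate positive control. Synergy should appear as a consistently larger rise over baseline with IL7. Because withdrawal can harm the cells, accept it only if it persists per viable cell and the deprived half still responds to IL23.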